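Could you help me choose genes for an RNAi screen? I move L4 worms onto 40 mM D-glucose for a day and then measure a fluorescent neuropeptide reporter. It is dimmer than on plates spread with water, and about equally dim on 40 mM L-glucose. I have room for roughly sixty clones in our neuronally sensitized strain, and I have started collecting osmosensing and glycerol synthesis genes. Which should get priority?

Most people would start with those osmotic stress genes, but your data do not yet justify that choice. L-glucose escapes metabolism while keeping glucose's reactivity, and it can be active in its own right. You could spend the whole screen on the wrong pathway.

Before ordering clones, rerun the experiment with sorbitol added. Spread 400 µL of water (W) or 1 M sorbitol (S), L-glucose (L) or D-glucose (D) on each 10 mL plate. Dry for a day, seed, and expose L4s for 24 hours. Estimate S − W, L − S, D − S and D − L with confidence intervals. Confirm on killed bacteria, because live ones can metabolize sorbitol and D-glucose.

If all three solutes dim the reporter similarly, keep your list. If sorbitol stays near water and both glucoses fall clearly below it, screen more broadly for a glucose response that does not require metabolism. Glycation would be one untested possibility. If sorbitol is ambiguous, try an unrelated osmolyte before committing. In every case, include sorbitol when retesting hits.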